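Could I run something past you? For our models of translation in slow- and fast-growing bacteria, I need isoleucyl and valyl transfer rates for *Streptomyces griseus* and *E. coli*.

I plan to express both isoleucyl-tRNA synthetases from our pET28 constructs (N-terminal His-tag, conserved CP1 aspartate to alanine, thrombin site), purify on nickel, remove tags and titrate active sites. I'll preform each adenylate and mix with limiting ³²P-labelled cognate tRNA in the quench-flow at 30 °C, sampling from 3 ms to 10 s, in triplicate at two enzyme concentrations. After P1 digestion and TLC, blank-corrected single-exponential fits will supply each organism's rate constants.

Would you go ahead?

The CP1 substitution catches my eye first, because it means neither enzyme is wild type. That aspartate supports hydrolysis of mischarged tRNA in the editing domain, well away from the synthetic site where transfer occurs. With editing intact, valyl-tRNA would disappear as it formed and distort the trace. That justifies the mutation for valine, but isoleucine does not need it, and you intend to assign every fitted constant to the native organism. I therefore ask whether any control would tell you if the substitution also changed transfer. None would. A slower mutant could give clean exponentials, tight triplicates and agreement at both enzyme concentrations.

From the separation of the sites I could not predict such a change. Limited experimental evidence indicates that the *S. griseus* mutant transfers severalfold more slowly than its wild type, although the equivalent *E. coli* mutant transfers normally. The reason is unknown, and it should not be assumed for other orthologues. For your pair, however, the bias falls on one side of the comparison and could create or exaggerate a link between slow growth and slow transfer.

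I would restore the aspartate in both constructs and measure isoleucyl transfer with those wild-type enzymes for your models. I would keep the mutants for valine, running isoleucine on them too. That shows how much each mutation costs and gives you a valine-to-isoleucine ratio within the same protein. Wherever mutant and wild type disagree on isoleucine, the mutant's valyl constant should not enter the model as a native rate.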